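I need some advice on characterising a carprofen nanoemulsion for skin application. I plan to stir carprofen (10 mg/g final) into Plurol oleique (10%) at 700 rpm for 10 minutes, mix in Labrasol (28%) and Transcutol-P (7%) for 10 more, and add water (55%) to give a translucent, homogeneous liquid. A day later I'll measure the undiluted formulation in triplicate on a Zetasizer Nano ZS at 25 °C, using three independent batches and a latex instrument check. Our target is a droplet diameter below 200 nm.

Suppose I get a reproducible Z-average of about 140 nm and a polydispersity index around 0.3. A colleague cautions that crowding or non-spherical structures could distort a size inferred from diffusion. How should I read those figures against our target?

I first ask how wrong 140 nm would have to be: the true diameter would need to be over 40% larger to miss the target. The latex verifies the instrument, but dilute spheres in water won't cancel errors peculiar to this mixture.

With roughly 35 to 40% oil and surfactant, crowding is real. Repulsion speeds collective diffusion, while hydrodynamic drag slows it, so the effects partly offset. Elongated structures would give an equivalent-sphere diameter. Multiple scattering could make droplets look smaller, but translucency and backscatter detection limit that. The appearance also gives me an independent check, because this much material in droplets well above 200 nm should look milky.

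Then I consider viscosity. Transcutol and dissolved Labrasol components make the continuous phase thicker than water, so using the water setting overstates size, which is the safe direction here. Entering the whole formulation's much higher viscosity could understate it, so I'd check that setting and use an estimate for the continuous phase.

Finally, a polydispersity index of 0.3 indicates a fairly broad distribution, probably with some signal above 200 nm. Intensity weighting strongly favours large droplets, though, so that tail doesn't undermine the average.

I'd read the figures as meeting your target for mean size. I'd report an apparent hydrodynamic diameter of about 140 nm, measured undiluted, with the polydispersity and viscosity setting stated. Your colleague's caution limits the exactness of that number, and I wouldn't claim that every droplet is spherical or below 200 nm, but it is unlikely to reverse the decision.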